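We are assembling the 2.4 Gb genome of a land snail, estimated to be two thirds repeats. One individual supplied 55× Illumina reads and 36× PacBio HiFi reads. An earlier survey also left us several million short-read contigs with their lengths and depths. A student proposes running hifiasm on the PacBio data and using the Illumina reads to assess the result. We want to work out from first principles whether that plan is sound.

A hasty verdict would call for cleaning up the survey contigs first, and would spend effort on a file that this assembly never uses. The reason follows from how overlaps are found.

1. Short reads cannot distinguish long, nearly identical repeat copies. If n copies collapse into one contig, its depth is roughly n times the single-copy depth. Sequencing errors, being individually rare, tend to produce short, shallow contigs.

2. When long reads are noisy and cover the genome only about ten times, they assemble poorly alone. A hybrid assembler such as DBG2OLC therefore infers overlaps from shared short-read contigs.

3. A collapsed repeat then links reads from unrelated places. In that setting, one plots contig depth against length and keeps only contigs above about 300 bp in the single-copy band. Even severe pruning can improve length and contiguity, since the long reads supply the omitted sequence.

4. The snail's long reads, however, are HiFi at 36×. They are typically over 99% accurate and give about 18× per haplotype, enough to overlap them directly and distinguish many repeat copies. No short-read contig serves as an anchor, so none can create a false link.

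The student's plan therefore stands. Run `hifiasm -o snail -t 32 hifi.fastq.gz`, and convert the primary contig graph to FASTA. Leave the survey contigs aside.

Next, compare total length with the expected 2.4 Gb and calculate N50. Run BUSCO, paying attention to duplicated genes that could indicate retained haplotypes. Finally, map the Illumina reads back and look for high proper pairing, one main depth peak and a single insert-size peak. Investigate any substantial half-depth peak before accepting the assembly.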